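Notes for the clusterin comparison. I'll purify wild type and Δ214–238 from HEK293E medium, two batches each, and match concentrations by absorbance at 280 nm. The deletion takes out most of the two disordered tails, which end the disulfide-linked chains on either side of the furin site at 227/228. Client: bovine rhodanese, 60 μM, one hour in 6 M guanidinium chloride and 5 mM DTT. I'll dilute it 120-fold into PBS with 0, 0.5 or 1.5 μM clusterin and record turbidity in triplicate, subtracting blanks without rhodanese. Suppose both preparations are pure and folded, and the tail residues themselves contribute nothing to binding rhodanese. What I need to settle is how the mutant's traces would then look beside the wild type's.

Dilution gives 0.5 μM rhodanese, so the clusterin-to-client ratios are 0, 1:1 and 3:1. Carryover is 50 mM guanidinium chloride and about 42 μM DTT, both low and the same in every cuvette. Rhodanese alone should aggregate, giving turbidity that rises and then levels off.

The deletion also removes the furin site, so I will be comparing a single-chain mutant with a mostly two-chain wild type. Could the lack of cleavage itself reduce protection? It would have to be needed to form or expose the client-binding surface. However, clusterin folds and makes its disulfides before it is cut, and the cut lies in a flexible region, so little should change in the core. With both proteins folded and the tails contributing nothing to binding, I have no good reason to expect a difference in capacity.

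The mutant's traces should therefore overlie the wild type's within replicate and batch scatter, with both reducing the rate and final level of turbidity at 0.5 μM and suppressing it more strongly at 1.5 μM.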